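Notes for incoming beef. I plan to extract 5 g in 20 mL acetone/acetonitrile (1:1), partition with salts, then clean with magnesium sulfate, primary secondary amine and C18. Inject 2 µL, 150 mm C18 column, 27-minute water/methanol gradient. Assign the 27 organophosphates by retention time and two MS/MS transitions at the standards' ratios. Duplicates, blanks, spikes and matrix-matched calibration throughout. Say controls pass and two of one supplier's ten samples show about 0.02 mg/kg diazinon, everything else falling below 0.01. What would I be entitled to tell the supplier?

The obvious reading is that those two samples contain diazinon at about 0.02 mg/kg. That would be undone if a natural component of beef were passing for the pesticide. It would have to survive cleanup, elute at diazinon's retention time on a 27-minute gradient, share its precursor mass, and give both fragments in the right ratio. That is a very unlikely combination, and an ordinary beef constituent should also give comparable peaks in the other eight samples and the blank beef used for calibration. Co-eluting material can suppress or enhance a real signal, but the matrix-matched standards and passing spikes cover that.

The identification holds. I can tell the supplier that diazinon was found at about 0.02 mg/kg in two of their ten samples, with all other results for the 27 organophosphates below 0.01 mg/kg. I'll give the lot numbers and measurement uncertainty, and set the values beside the applicable limit for that tissue, since a detection is not automatically a violation. I can also reasonably ask them to trace both lots and check their livestock treatment and feed records.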